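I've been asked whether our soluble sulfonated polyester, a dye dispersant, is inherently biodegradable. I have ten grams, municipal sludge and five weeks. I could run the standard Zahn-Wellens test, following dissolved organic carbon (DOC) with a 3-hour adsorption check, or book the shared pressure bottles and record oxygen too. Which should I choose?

The first option gives one number for several possible fates, and such numbers exaggerate whichever fate they are named after. Antibody assays for the blood protein ANGPTL3 overstate its active form in this way, by also counting apparently inactive single chains.

My total could include fragments stuck to sludge, so I might report persistent material as degraded. Sorption is only the probable explanation for such discrepancies, but a clean result at 3 hours cannot clear fragments that have yet to form.

I'll book the bottles and measure both oxygen uptake and DOC in them over 28 days. I'll use CO₂ traps, 300 mg/L solids and 100 mg/L test carbon, with blanks and controls. My claim will depend on net uptake reaching 60% of theoretical demand.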